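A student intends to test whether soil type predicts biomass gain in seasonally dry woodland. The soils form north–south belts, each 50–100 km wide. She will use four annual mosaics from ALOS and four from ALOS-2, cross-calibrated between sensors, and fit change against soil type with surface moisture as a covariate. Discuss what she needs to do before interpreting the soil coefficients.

Model answer. The switch of satellite is the familiar objection, but cross-calibration already addresses it.

More troubling is that her predictor is laid out in the same pattern as the data collection. When a dataset is built from separately acquired blocks, any variable aligned with them can absorb their errors. A covariate protects against this only to the extent that it actually predicts those errors.

The blocks here are satellite paths, similar in width and direction to the soil belts. A belt observed under wetter conditions in the later period will typically appear to gain biomass. She could conclude that its soil promotes growth when the difference lies in the acquisitions.

Her covariate is not enough to exclude this. In annual ALOS mosaics the link between stripes and soil moisture can be weak, probably in part because the provider makes adjustments that users cannot readily undo. She should rebuild the response variable. At one hectare and in linear power, she should compute 100 × (late − early) / (early × years elapsed) for all 16 year pairs. Within windows covering at least three or four paths, she should flag path combinations whose change statistics fall outside the 10th–90th percentiles, and mask areas flagged in more than half their windows. Each year then enters its composite weighted by its surviving pairs. Before fitting the model, she should check that steps have faded where path edges cross a single soil type.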